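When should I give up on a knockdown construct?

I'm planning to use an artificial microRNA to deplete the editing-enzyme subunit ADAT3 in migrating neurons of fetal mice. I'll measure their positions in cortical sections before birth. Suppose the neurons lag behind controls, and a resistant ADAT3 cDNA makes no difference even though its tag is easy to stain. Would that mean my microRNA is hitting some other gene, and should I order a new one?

Keep the microRNA and repeat the rescue with active ADAT2 alongside your resistant ADAT3. The enzyme needs both proteins. In these cells ADAT3 alone does not reverse the on-target defect, while the two together do. The likeliest explanation is that the added ADAT3 finds too little ADAT2 to work with. Staining the tag shows that your protein is made, but cannot show that active enzyme has formed.

Use neuronal promoters, electroporate at embryonic day 14.5 and fix four days afterward. Next to a non-targeting control, run the microRNA with empty vector, with each subunit separately, and with both. Also give ADAT2 and the pair to neurons with no knockdown, so you can spot overexpression effects. Try several ADAT3 concentrations with ADAT2 included, as too little gives an incomplete correction.

If the combination brings positioning back to control, accept the phenotype as specific. Order an independent microRNA for troubleshooting only if the combination still fails after you have checked its dose and expression.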